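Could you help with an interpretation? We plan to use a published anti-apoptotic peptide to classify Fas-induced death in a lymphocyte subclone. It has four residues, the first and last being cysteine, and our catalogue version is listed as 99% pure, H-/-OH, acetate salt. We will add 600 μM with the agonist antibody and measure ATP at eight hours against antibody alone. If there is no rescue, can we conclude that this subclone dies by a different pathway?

Most people would first suspect leftover trifluoroacetate at such a dose, but you are buying the acetate salt. I'm more concerned that your argument relies on a catalogue product having an activity established with someone else's preparation. A shared name can cover chemically different substances, and if yours differs, a negative result may say nothing about the biology.

H-/-OH means that both ends are free. The protection known for this sort of peptide belongs to the N-acetylated, C-amidated form, whereas the uncapped form can severely damage lymphocytes. Possibly a free amine next to a thiol encourages peroxide formation, though neither the mechanism nor the threshold is established. I would expect little or no rescue at 600 μM even with an entirely ordinary Fas pathway, so you could end up crediting your subclone with a new way of dying.

Compare the termini with the paper's full methods, and buy the doubly capped version. Reduce it with dithiothreitol for 30 minutes at 37°C, giving all controls the same carryover. Run it alone from 10 to 600 μM for eight hours, and keep to doses that leave roughly 90% viability or better. Then add it together with the antibody to both the subclone and its parent line, measuring membrane integrity as well as ATP. Failure in the subclone becomes informative only if the same capped batch rescues the parent.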